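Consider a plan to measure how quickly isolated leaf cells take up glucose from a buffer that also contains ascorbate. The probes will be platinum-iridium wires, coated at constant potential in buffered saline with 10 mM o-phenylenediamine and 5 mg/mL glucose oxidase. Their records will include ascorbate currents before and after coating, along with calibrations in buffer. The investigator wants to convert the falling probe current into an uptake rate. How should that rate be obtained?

An uptake rate is the rate of fall in current divided by the glucose calibration slope, multiplied by the chamber volume. This assumes that the current follows glucose. If the glucose response is feeble, a changing ascorbate level can be mistaken for uptake.

The coating must therefore be chosen first. Films grown from 10 mM monomer are about 50-fold less sensitive to glucose than those from 300 mM. Both block more than 99% of the ascorbate current, which conceals relative interference at least 50 times worse.

Because results vary between laboratories, prepare several probes at each concentration under otherwise identical conditions. Compare their glucose slopes and their ratios of ascorbate current to glucose current, with each compound at 1 mM. Lower ratios are better. The effect is known for calibration in buffer, so confirm the response in the cell suspension too.

Use 300 mM if it is clearly superior, and retain 10 mM if it is not. Then calculate uptake from each chosen probe's own slope, working within its linear range.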